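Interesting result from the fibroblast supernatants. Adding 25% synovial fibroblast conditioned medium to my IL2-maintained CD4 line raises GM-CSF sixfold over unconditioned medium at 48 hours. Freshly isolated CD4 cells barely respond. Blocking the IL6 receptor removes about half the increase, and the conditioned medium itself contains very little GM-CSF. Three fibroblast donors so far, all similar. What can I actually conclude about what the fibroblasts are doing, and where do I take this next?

You can conclude that fibroblast conditioned medium increases GM-CSF accumulation in your CD4 line cultures, and that IL6 receptor signalling contributes. The likeliest explanation is that fibroblast IL6 and other soluble factors amplify output from already activated T cells. You can't yet say that each cell makes more, because better survival or proliferation could contribute. The remaining half could also reflect incomplete blockade. Fresh CD4 cells are resting and many are naive, so their weak response is unsurprising.

I'd first repeat it with viable counts and intracellular GM-CSF staining at about 6, 24 and 48 hours, adding brefeldin A for the last four hours. Leave out PMA and ionomycin, which could mask the difference. Keep serum matched, and use control medium incubated without fibroblasts. Test both cell types for mycoplasma too, since it can produce convincing conditioned medium effects.

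The effect may also depend on IL2, since a maintenance cytokine can amplify a stimulus while doing little in control wells. To check, wash the line and test both media with and without IL2, comparing the GM-CSF increase per viable cell. Withdrawal can harm cells and mimic synergy, so confirm they still respond to CD3/CD28. If they deteriorate, keep minimal IL2 and report the effect as measured in its presence.

In the same experiment, measure IL6 in the conditioned medium and add that amount of recombinant IL6 to control medium. Titrate the receptor blocker against an isotype control, confirming that it abolishes IL6-induced STAT3 phosphorylation at 15 to 30 minutes. If IL6 alone does little but blockade still halves the response, it is cooperating with something else.

To find that partner, separate the medium with a 3 kDa filter and test both fractions, alone and recombined. Activity in the small fraction would suggest PGE2 or another small mediator, which you can pursue by making medium from indomethacin-treated fibroblasts, with a drug carryover control. For the large fraction, I'd start by blocking IL1, IL7 and IL15, each with and without IL6 receptor blockade.

The most valuable biological follow-up is to test memory CD4 cells from several donors, both resting and after three days of CD3/CD28 activation, under the same IL2 conditions. If activation confers responsiveness, the finding extends beyond one line. Adding dermal fibroblasts would then tell you whether it is particular to synovium.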